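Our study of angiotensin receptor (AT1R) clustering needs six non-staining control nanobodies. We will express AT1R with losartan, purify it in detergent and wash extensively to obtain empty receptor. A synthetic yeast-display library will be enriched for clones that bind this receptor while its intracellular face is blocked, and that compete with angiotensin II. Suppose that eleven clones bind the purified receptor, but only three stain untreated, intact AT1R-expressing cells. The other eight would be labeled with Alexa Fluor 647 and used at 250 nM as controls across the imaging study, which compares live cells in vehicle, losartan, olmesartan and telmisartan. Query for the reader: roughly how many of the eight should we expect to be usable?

A non-staining control normally works because it recognizes something absent from the sample, so no treatment can reveal its target. Your eight lack that property. They were selected to bind AT1R, probably on its extracellular face, and their silence has been established in only one of your four conditions. What matters is why they fail on untreated cells.

Some may recognize detergent-exposed surfaces, tags or damaged receptor, and those could stay dark throughout. However, blocking the intracellular face and requiring competition with angiotensin II should favor folded receptor and epitopes around the ligand pocket. Weak affinity could also explain failure, but that offers little protection at 250 nM if a drug strengthens binding. Fluorophore stickiness is a smaller concern, shared by any labeled control.

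The more troubling explanation lies in the receptor's history. It was expressed with losartan, and washing does not prove that it is empty. Losartan dissociates fairly quickly, which argues against heavy carryover, but even truly empty receptor in detergent may favor an inactive shape that is uncommon on untreated cells. Your selection could therefore recover clones that prefer either the antagonist-occupied pocket or the conformation that antagonists stabilize. Competition with angiotensin II does not exclude them, since a nanobody can obstruct the large peptide while sitting above a small, buried drug.

Such clones would look negative in vehicle and then stain in losartan, olmesartan or telmisartan, with different preferences for each. That would mimic a drug effect in precisely your comparison. Because all eight share one selection history, they could also fail together.

Expect about two usable clones, possibly none, and probably not six. This is a rough judgment, since drug-dependent staining is a substantial but unproven risk. Make your six controls from nanobodies against unrelated targets absent from your cells, and confirm that each labeled control stays dark at 250 nM in all four treatments.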